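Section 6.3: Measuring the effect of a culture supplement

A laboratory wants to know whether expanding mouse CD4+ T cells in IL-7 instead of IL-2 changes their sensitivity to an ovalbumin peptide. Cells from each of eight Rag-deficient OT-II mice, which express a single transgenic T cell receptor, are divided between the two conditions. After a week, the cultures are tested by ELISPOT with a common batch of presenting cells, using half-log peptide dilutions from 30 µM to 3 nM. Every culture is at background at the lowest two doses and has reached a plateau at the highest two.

The standard analysis fits a sigmoid to each titration and compares the half-maximal concentrations, or EC50s. Its weakness is that a midpoint describes the bulk of the responders. In a polyclonal line, a small set of high-avidity clones can produce a low-dose tail while hardly moving the EC50. Such lines call for dilutions to about 10 pM and a comparison of the lowest positive doses, with a check on response size.

Here, however, every T cell carries the same receptor, so there is no mixture of clonotypes for the midpoint to conceal. EC50 is the appropriate measure, and the plates already span the full response. The analysis proceeds as follows.

1. Average the replicate wells and subtract each culture's mean no-peptide count. Confirm that spots at the highest doses remain separate, since merged spots can create a false plateau.
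2. Fit R = Rmax × C^h/(C^h + EC50^h) to each culture. R is the net spot count, C is the peptide concentration, Rmax is the plateau and h is the slope.
3. Plot each fit over its raw counts and look for systematic departures, as with any fitted model.
4. For each mouse, subtract log10 EC50 in IL-2 from log10 EC50 in IL-7. The mouse is the unit of replication, so this gives eight differences.
5. Calculate their mean and its 95% confidence interval, using a paired t test if a significance test is wanted.
6. Raise ten to the power of the mean and of each confidence limit to obtain the EC50 ratio and its interval. Report the plateaus separately, because they describe how many cells respond.

A ratio below one means that cells grown in IL-7 need less peptide for a half-maximal response. No further dilutions are required to answer the laboratory's question.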